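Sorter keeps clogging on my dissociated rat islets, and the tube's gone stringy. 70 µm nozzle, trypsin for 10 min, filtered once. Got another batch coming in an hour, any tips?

The strings are almost certainly DNA from damaged cells. Add DNase I at 50 to 100 µg/mL during dissociation and in the sort buffer, with 2 to 5 mM MgCl2 and 1% BSA. Leave EDTA out of that buffer, since it inhibits DNase.

Ten minutes of trypsin may be causing the damage. Check from five minutes, pipette gently, and quench with serum once most cells are single. Keep them cold at 1 to 2 million per mL and filter through 35 to 40 µm mesh immediately before loading.

Switch to a 100 µm nozzle at about 20 psi if you can, flushing the sample line now so the stream has time to settle. To rescue the current tube, give it DNase and magnesium for ten minutes at room temperature, then refilter.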